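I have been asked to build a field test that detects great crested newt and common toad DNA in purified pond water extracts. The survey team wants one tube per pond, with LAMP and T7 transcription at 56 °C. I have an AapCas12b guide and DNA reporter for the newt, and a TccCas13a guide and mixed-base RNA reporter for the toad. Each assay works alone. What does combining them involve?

Newt DNA could give me a false toad call, because activated AapCas12b can cut mixed-base RNA, though it spares poly(U). Labs differ on whether this shows in one tube, so I'll first give the full mixture abundant newt target alone and compare its RNA channel with a blank. Blanks by themselves leave Cas12b inactive.

If that channel stays flat, my design stands. If it lights, I'll move the toad to HheCas13a with a poly(U) reporter, after screening primers and guides for usable one-pot signal. TccCas13a could then serve only as an internal control.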